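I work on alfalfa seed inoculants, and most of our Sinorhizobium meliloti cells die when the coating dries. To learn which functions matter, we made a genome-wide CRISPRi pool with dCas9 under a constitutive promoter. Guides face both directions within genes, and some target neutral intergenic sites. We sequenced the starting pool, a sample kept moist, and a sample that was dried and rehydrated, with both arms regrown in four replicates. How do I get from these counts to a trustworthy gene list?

Treat your library as two collections of mutants. Guides pairing with the coding strand give strong knockdowns, and guides pairing with the template strand give mild ones. It is tempting to ignore the mild collection, but constitutive dCas9 will have removed many strong ribosomal knockdowns before you dried anything. Because those genes respond to even small changes in dosage, the mild guides can reveal their partial loss-of-function phenotypes.

1. Assign each guide to its collection, and never merge the two in a gene average. Reserve the neutral intergenic guides for the null, since template-strand guides are not reliably inactive.
2. Normalize to frequencies, then take log2(moist/starting) as baseline fitness and log2(dried/moist) as the drying response.
3. Exclude guides with moist-sample counts so low that replicate agreement breaks down. Use strong guides for every gene that retains at least two.
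4. Recover essential genes that lost their strong guides by using the mild ones, and mark these entries in your list. No response may simply mean too little repression.
5. For each gene, calculate Z = (mean guide response − null mean)/null standard deviation. Test its guides against the null with Mann-Whitney and adjust for multiple comparisons.
6. Display the mild collection by function, giving ribosomal genes their own group. Otherwise, thousands of neutral guides can mask their shared movement.

My working prediction is that reduced translation will favor survival. That comes from antibiotic killing in a single species, and drying may differ, so let the plot establish the direction and size. Don't extend it to all essential genes, as cell wall and replication knockdowns often increase sensitivity.

A small baseline defect makes an enriched guide more credible as a knockdown. It doesn't prove protection, because additional doublings in the moist arm would also inflate the ratio. Settle that by counting colonies before and after drying, using inducible strains adjusted to about 50–90% of unstressed control fitness. Favor genes at the ends of their operons.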